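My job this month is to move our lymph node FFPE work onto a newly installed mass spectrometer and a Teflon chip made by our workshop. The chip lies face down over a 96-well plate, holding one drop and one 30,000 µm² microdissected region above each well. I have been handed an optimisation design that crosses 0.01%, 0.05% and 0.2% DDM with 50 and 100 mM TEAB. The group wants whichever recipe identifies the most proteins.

I should make 13 µL of detergent-free 25 mM TEAB the reference condition. The proposed design assumes that some DDM must help, so it could only pick the least harmful dose if the best amount is zero.

Zero is what I expect here. Our chip is homemade, but each drop still hangs from a small area of Teflon, probably leaving little adsorption for detergent to prevent. DDM also weakens the surface tension supporting the drop. Adding it after decrosslinking is unlikely to solve things, because the penalty can persist without the hot step. A different spectrometer will change my absolute counts, but it cannot change what happens during preparation.

Support for this is limited and not all labs agree, so I will test 0%, 0.02% and 0.2% DDM at the same buffer strength and volume. Each gets at least five matched regions and its own database search. I will compare protein and peptide counts, coefficients of variation and missed cleavages, with reagent and empty-membrane blanks alongside. DDM goes into our recipe only if it clearly beats plain buffer.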